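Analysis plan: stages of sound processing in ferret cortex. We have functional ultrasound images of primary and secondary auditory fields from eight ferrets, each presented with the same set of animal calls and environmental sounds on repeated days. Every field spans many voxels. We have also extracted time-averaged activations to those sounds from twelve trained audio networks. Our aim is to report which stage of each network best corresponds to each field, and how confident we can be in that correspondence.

We will assign layers by both ridge regression and representational similarity analysis (RSA), and base conclusions on what both support. Regression can discard features the cortex lacks, whereas RSA counts them. Bootstrapping either alone could therefore give narrow intervals around a layer the other rejects.

For regression, we will take each field's median best layer across voxels, using noise-corrected held-out predictions. For RSA, we will compute one minus the Pearson correlation for every sound pair, select the layer whose dissimilarities best rank-correlate with the field's, and score it on held-out sounds. For networks that outpredict a spectrotemporal filterbank, we will average relative depth, (index − 1)/(layers − 1), across animals.

The deciding check compares two correlations over network-field pairs: between metrics, and between halves of the animals within each metric. Poor within-metric agreement will indicate noise. Strong within-metric agreement with much weaker between-metric agreement will indicate metric dependence, whose size in ferrets we cannot assume.

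We will test field ordering under each metric with signed-rank tests paired by network, checking that it vanishes with permuted weights. Disputed layers will be labelled by metric.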